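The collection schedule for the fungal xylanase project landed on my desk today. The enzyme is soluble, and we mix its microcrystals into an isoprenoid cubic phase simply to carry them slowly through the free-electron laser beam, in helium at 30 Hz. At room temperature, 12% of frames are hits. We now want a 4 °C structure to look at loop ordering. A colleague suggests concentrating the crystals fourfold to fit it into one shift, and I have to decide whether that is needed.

Measure the cold stream under the pulses before changing the crystal loading. That is my advice to the group, because cooling may supply much of the gain we want. A warm cubic phase breaks away regularly as it is shot. A cold, stiffer one can extrude wider and pile up, lengthening the beam path enough to about double the hits from an unchanged nozzle. Scheduling from 12% would overlook this.

First, I will verify that the loaded carrier remains cubic at 4 °C. Some isoprenoid lipids manage about 0 °C, whereas monoolein can crystallize below about 17 °C. If ours crystallizes, this reasoning is void.

Second, and most important, I will film the interaction point warm and cold with the beam firing. A bench test would understate the widening. Since lumps come and go, I need dozens of diameters at each temperature. The cold mean divided by the warm mean is r.

Third, I will turn the warm hit fraction H into crystals per shot, λ = −ln(1 − H), which is 0.13 for us. The cold forecast is 1 − exp(−rλ), or about 23% if the width doubles. A brief pilot will correct that rough figure.

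Fourth, I will put the pilot's H into −(1 − H)ln(1 − H)/H to estimate the share of hits with just one crystal. Indexing should slip roughly in step with it. A much larger fall would send me looking for false hits or damage.

Fifth, I will schedule by indexed frames per recorded frame. Single-crystal yield peaks near 63% hits, so I would concentrate only if we remain well below that. If overlaps dominate, multi-lattice indexing comes before dilution.

Finally, I will inspect unindexed hits for superimposed lattices and sharp lipid or ice rings, and compare merges containing equal numbers of patterns. The effect is documented too narrowly to assume for our carrier without these checks.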